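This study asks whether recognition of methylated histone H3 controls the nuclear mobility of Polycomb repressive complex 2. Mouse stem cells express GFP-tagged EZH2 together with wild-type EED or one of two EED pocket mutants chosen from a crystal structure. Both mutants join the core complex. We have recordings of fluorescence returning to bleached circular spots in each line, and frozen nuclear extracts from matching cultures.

Mutants will be qualified before their recovery curves are interpreted. Core assembly is insufficient, because a substitution that also weakens contact with a chromatin-bound partner can accelerate recovery and falsely implicate histone recognition.

We will purify complexes through EZH2 and quantify endogenous JARID2, AEBP2 and MTF2 per recovered core across replicates. Mutants with reduced association will be reported as confounded. We will also confirm loss of methylated-peptide binding and peptide-stimulated enzyme activity, since normal mobility is uninformative if the pocket still works.

For each cell, (spot − background)/(reference − background) will be divided by its prebleach mean. Apparent diffusion will be estimated as 0.22 times the squared spot radius divided by the half-recovery time. Distributions will be inspected for fast cells that may lack a subunit.

Faster recovery in both qualified mutants will support a role for histone recognition. Normal recovery will argue against a major role, without excluding effects on a small fraction of complexes. Disagreement will prompt a search for another defect in the mutant whose mobility changed.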